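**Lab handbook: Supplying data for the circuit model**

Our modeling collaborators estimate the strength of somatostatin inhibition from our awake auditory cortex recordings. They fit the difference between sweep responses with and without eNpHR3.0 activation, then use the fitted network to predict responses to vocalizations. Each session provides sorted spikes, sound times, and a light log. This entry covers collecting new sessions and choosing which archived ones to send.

1. **Record spontaneous and evoked activity before any light.** Overly strong interneuron suppression can leave cortex bursty and unresponsive for good, so you need an untouched reference.
2. **Raise brief pulses from dim, in silence, and stop when firing clearly rises.** Surveying higher powers could alter both trial types. The model might then mistake their small difference for weak inhibition and carry that error into its predictions.
3. **Keep that setting and report 100 × (on − off)/off for spontaneous population firing.** We accept 25–100%. Tell the modelers that suppression is partial, since they cannot infer its strength from irradiance.
4. **Repeat the reference after calibration and at the close.** Compare light-off rates, burstiness, and response sizes. Lasting disruption is poorly characterized and not seen in every lab, so we must check it here.
5. **Send sessions whose original state survived.** Set aside those with persistent shifts, and mark archived sessions as unresolved if bright light preceded any baseline. Replace them using unexposed mice where possible, because a good fit cannot show that the cortex was normal.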